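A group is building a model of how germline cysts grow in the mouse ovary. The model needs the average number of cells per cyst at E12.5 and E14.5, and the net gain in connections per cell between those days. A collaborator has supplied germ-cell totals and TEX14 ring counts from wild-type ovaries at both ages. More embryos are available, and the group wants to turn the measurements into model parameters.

**1. Most people would first treat each ring as a link and calculate cyst size from the numbers of links and cells. What would that do to the model?**

It would make early cysts too small and introduce a spurious burst of connection. Bridges acquire TEX14 gradually. Around half of those visible with RacGAP have it at E12.5, whereas about 90% do at E14.5. Every overlooked bridge splits a cyst on paper, and the later arrival of TEX14 looks like a new link.

**2. How should the group obtain connections per cell?**

They should co-stain new ovaries for RacGAP, TEX14 and a germ-cell marker, ideally with a membrane label, and collect slices no more than 0.5 µm apart. With TEX14 switched off, they count all RacGAP rings or side-on bars linking two germ cells to obtain B. Each needs a three-dimensional check, because RacGAP also marks midbodies and remnants.

Next they grade TEX14 on each bridge as absent, partial or complete, adding the last two classes to obtain T. Almost every TEX14 bridge should also show RacGAP, or the staining needs attention. Finally, they count the germ cells, N, in the same volume.

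The model should use 2B/N for connections per cell, and its change between ages for the net gain. T/B is a separate maturation parameter. They should measure it in each ovary, since the expected percentages are thinly supported and may depend on staging and antibodies.

**3. Can the collaborator's counts still supply cyst sizes?**

They cannot. Those counts give T/N, which equals (B/N) × (T/B), so even a near doubling could come entirely from maturation. Cyst size should be measured by sparse lineage labeling, because cysts fragment as well as grow. Staining also cannot establish that every RacGAP-only ring is open or will last.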